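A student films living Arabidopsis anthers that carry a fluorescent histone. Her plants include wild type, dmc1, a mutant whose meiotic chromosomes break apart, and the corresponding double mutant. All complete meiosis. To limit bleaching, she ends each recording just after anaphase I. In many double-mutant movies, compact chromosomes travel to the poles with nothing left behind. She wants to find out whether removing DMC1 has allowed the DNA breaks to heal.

**Do these movies demonstrate healing?**

No, they stop too soon. Sisters travel together at anaphase I, and a broken chromatid can ride along looking whole, probably because cohesion secures its pieces. That explanation has not been tested directly, but the decisive moment is the separation of sisters at anaphase II.

**How should she change the recordings?**

She should save her light exposure for anaphase II and early telophase II, capturing around 50 cells per genotype from several plants, and check that her optics can detect small fragments. She then counts fragments and bridges and computes each plant's proportion of fragmented cells. Keeping first-division scores separate lets her see whether damage increases more than it does in dmc1.

**Which outcome would justify her claim?**

The double mutant must show about as little late fragmentation as dmc1, with independent evidence that breaks formed. Its seed count per silique should approach that of dmc1, which stays low because univalents segregate randomly. Clean early frames followed by widespread fragmentation mean repair remains defective, even if some breaks healed.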